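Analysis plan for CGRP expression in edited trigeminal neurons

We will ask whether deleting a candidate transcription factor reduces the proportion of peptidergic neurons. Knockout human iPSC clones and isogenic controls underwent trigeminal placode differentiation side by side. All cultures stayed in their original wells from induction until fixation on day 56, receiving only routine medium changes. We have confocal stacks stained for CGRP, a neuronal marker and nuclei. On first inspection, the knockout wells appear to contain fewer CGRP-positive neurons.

Most analysts would begin by comparing the CGRP-positive fraction of neurons between genotypes, and that is appropriate here.

Low CGRP can be a handling effect when placodes have been picked away from the surrounding flat cells, which appear to sustain peptidergic fate. In that case, the remedy is to repeat the differentiation, dissociating everything with Accutase and seeding 200,000 cells/cm² on Matrigel with forskolin. These cultures never left their original wells, so that separation did not occur. We will proceed with the standard comparison.

1. A scorer blinded to genotype will sample fields systematically and apply one CGRP threshold per staining batch.
2. For each well, we will divide CGRP-positive neurons by all neurons. Total nuclei would be an unsuitable denominator because the cultures are mixed.
3. We will estimate the genotype difference and its confidence interval, accounting for clone and differentiation batch and treating fields as subsamples.

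A reduction that is consistent across clones and batches will be read as an effect of the deletion on peptidergic differentiation in these cultures.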